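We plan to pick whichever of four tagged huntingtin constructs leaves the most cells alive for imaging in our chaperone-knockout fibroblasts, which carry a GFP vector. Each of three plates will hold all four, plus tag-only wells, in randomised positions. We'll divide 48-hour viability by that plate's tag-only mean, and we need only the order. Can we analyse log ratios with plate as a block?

Edge effects are the usual objection, but randomising positions keeps them from systematically favouring a construct.

I did pause over dividing by something that may be active, since that can cancel a real effect. Dextran, a supposedly passive tracer, builds up at worm embryo spindles and can make enriched proteins look unenriched. Your tag could well kill some of these cells, making every construct look gentler and distorting any comparison with a rescued line.

To change an order, though, the denominator must differ between the things being ranked. Yours share one line and, within each plate, one divisor. On a log scale that is a constant, which the plate term absorbs. Go ahead with the blocked analysis and take the top-ranked construct.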